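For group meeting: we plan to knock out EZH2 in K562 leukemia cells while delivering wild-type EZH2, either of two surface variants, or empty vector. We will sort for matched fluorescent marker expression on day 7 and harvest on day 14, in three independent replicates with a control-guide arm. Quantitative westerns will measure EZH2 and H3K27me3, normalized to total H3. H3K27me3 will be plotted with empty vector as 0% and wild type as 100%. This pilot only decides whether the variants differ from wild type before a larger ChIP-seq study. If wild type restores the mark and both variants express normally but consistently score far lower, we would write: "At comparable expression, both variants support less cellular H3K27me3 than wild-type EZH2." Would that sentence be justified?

The sentence claims a difference in cellular H3K27me3 at comparable expression, so the test is whether anything besides the variants could produce that result.

Incomplete knockout, EZH1 activity and persistence of old methylated histones could all leave a background signal. These contributions are shared with the empty-vector arm, and two weeks of K562 division should greatly dilute the old mark. Outgrowth of unedited cells would tend to raise the signal in poorly rescued cultures, shrinking the deficit instead of creating it.

Scaling from empty vector to wild type could exaggerate noise if those endpoints were close. However, the conclusion is conditional on wild type restoring the mark, which the control-guide arm allows to be judged, and on a large deficit across three independent replicates. Zero on this scale means the empty-vector level, and the sentence makes no claim of complete inactivity.

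Matched fluorescence does not guarantee matched EZH2, and unstable protein or guide cutting of a transgene could lower expression. The westerns measure EZH2 directly, though, and normal expression is another stated condition. Normalizing to total H3 accounts for differences in histone loading.

Finally, a surface substitution might impair PRC2 assembly, localization, allosteric activation or catalysis, or interfere with residual endogenous complexes. The pilot cannot distinguish among these, but each is a way of supporting less cellular H3K27me3. The wording assigns no mechanism and says nothing about where in the genome the mark is lost.

If the results fall as described, the sentence is justified as written, and the pilot should go ahead unchanged.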